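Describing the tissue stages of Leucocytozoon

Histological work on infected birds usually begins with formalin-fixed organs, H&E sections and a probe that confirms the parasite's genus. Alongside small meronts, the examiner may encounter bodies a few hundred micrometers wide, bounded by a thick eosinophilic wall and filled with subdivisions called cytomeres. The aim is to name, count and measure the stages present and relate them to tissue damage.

Before calling such a body a megalomeront, establish whether its apparent capsule is a vessel wall. Individual meronts seldom exceed 50 µm, but many lodged together in a vessel can form a walled mass of 200 to 300 µm. Staging by appearance then distorts both counts and overlooks obstruction. Neither a probe nor a collagen stain separates the two possibilities.

Begin with consecutive 2 µm sections for H&E, hybridization and alpha-smooth muscle actin immunohistochemistry. Examine additional levels for the central body, a hugely enlarged host nucleus that one plane may miss.

For actin, heat sections in pH 6 citrate for 20 minutes at 97 °C and incubate with clone 1A4 for 30 minutes. Start at 1:500 and adjust using normal vessels in the same section. Labeled smooth muscle or pericytes at the wall favor a vessel.

Anatomy must corroborate the stain, because myofibroblasts in capsules can also label. Look for an inner lining of flat to cuboidal cells, sometimes carrying minute probe-positive parasites. Seek branches, continuity with infected capillaries, and erythrocytes behind an unbroken wall, remembering that blood can enter a ruptured megalomeront. Clustered meronts resemble indistinct grapes, each with cytomeres, with pale young forms tending to surround darker mature ones. Negative endothelial markers mean nothing unless normal vessels stain.

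When labeling and anatomy concur, diagnose an intravascular meront cluster, give its size as a cluster diameter, and describe occlusion, gliosis and inflammation. Reserve "megalomeront" for a parasite in one enlarged cell with a central body. Otherwise, use "large exo-erythrocytic structure, stage undetermined."

Two exceptions matter. Haemoproteus megalomeronts have no central body, so coinfections require separate genus-specific probes. In chickens, Leucocytozoon caulleryi megalomeronts can mature extracellularly and form similar groups.

Evidence for intravascular clusters is sparse, and their frequency and the accuracy of these criteria are unknown. Verify several features across sections in every case.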